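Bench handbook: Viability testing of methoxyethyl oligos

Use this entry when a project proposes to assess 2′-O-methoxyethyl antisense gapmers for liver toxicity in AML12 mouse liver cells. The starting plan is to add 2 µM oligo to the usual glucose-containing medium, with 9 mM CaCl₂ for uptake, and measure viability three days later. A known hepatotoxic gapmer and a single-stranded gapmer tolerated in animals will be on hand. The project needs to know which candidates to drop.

Select the medium on one control plate before testing candidates. In human Huh-7 hepatoma cells dosed with calcium, one locked nucleic acid gapmer, hepatotoxic in mice when liver-targeted, causes markedly less death in glucose than in galactose. That finding covers a different chemistry and cell line from yours. If it carries over, glucose would make a damaging candidate look mild.

1. Prepare two media that differ only in sugar. Keep glucose in one, and make the other from a glucose-free base with 10 mM galactose. Give both 10% fetal bovine serum, the line's usual supplements and 9 mM CaCl₂. Simply adding galactose to ordinary medium would leave the glucose available.

2. In each medium, set up untreated cells, cells with 2 µM hepatotoxic gapmer and cells with 2 µM tolerated gapmer. The tolerated oligo shows whether added sensitivity comes at the price of false alarms. Include cell-free wells to measure background.

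3. Read viability at 72 hours, or the apoptosis enzymes caspase 3/7 at 48 hours. The Huh-7 response takes about two days to emerge and three to show as cell loss, so do not accept an earlier negative.

4. Calculate (treated − blank)/(untreated − blank) separately for each medium. This prevents an effect of sugar on growth from being counted as oligo toxicity.

5. Inspect the untreated and tolerated wells. If either looks unhealthy, adjust medium, calcium or dose and repeat, because those conditions would condemn acceptable candidates.

6. If the hepatotoxic control does nothing in either medium, confirm uptake and lengthen exposure. An oligo that never entered the cells also gives a negative.

7. Compare the gap between toxic and tolerated controls, since the screen relies on that distinction. Stay with glucose if its gap is at least as clear. If galactose separates them better, run the candidates in galactose.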